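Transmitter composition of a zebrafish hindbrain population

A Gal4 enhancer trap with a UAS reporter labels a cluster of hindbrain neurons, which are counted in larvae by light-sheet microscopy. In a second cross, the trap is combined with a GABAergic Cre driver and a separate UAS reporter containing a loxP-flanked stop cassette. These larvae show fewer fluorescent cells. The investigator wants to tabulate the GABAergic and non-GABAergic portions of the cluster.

The table requires a measurement made within the original Gal4 reporter larvae. Dividing or subtracting the existing counts assumes that the second cross labels only cells visible in the first. Yet the two reporters may differ in insertion site, sensitivity and leak. Any additional cells enlarge the apparent GABAergic portion and reduce the remainder, and replication does not remove this bias. Its size cannot be predicted for an untested line, so proceed as follows.

1. Count the parent pattern and the intersections for each major transmitter class, including glycine in the hindbrain. Match larval age, imaging settings and anatomical boundaries. One intersection being smaller than the parent does not place it inside the parent.

2. Add the intersection counts. A total exceeding the parent beyond counting error indicates overlapping classes, outside cells or both. A matching total is inconclusive, because omissions can balance additions.

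3. Stain for GABA in the GABAergic intersection to assess purity, and in the others to assess overlap. If mutually exclusive classes still outnumber the parent, suspect outside labelling. Multiplying by purity does not repair the count, since a truly GABAergic cell can lie outside the parent pattern.

4. Compare cell positions, projections and brightness between crosses. Examine larvae lacking Cre or Gal4 for leak.

5. Stain the parent larvae for GABA. In each larva, count all reporter-positive cells, N, and those among them that contain GABA, D. The GABAergic fraction is D/N, and the remainder is N − D. Use in situ hybridisation for classes whose antibodies label cell bodies poorly.

The last step matters most, because every cell scored carries the parent label. If it cannot be done, list each count with its genotype, spread and sample size, name the populations after their drivers, and omit percentages and remainders.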